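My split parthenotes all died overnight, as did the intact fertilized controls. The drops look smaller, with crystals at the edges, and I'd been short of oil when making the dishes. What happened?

Your drops almost certainly evaporated because there wasn't enough oil to cover them. Shrinkage and crystals mean the salts became concentrated enough to kill the embryos. Since the intact fertilized controls died too, this run says nothing against your activation or splitting.

Discard those dishes and make new ones with the drops completely submerged, which takes about 3 to 4 mL of embryo-tested oil in a 35 mm dish. Cover the drops immediately and work on an unheated surface, since small drops lose water within minutes. Refill the incubator's water pan, then equilibrate the dishes for at least four hours, preferably overnight.

If you're still short of oil, make fewer dishes or use 500 µL of medium per well in a four-well plate, with sterile water between the wells and a well-humidified incubator. Keep zona-free halves in separate wells so they don't stick together. Avoid substituting untested mineral oil, which can be toxic.

Before using more mice, leave a test dish overnight and confirm that the drops hold their size, then try a few spare or thawed intact embryos if you have them. If those die in full-sized drops, replace the medium and oil and check the temperature and CO2. Most likely, though, proper oil cover is all you need.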